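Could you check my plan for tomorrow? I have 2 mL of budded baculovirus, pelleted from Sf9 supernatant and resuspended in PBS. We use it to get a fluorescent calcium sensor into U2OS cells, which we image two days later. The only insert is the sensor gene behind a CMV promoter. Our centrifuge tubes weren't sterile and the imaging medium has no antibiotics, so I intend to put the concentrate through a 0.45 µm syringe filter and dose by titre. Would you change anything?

Your plan is sound. Filtering a concentrate causes trouble when the virions must bring in ready-made soluble protein, trapped beneath their envelope during production in insect cells. That kind of delivery can collapse while the titre hardly moves. Your sensor, however, is encoded behind CMV, so the U2OS cells make it themselves. You only need DNA to arrive, and DNA delivery tolerates filtration.

Pass the stock through a sterile 0.45 µm PVDF filter in the hood and aliquot it. Since that pore size does not guarantee sterility, culture a sample for contamination. Keep the aliquots you will use within two weeks at 4 °C.

To titrate, add serial dilutions of the filtrate to counted HEK293T cells, spin at 600 × g for 30 minutes, and measure sensor fluorescence by flow cytometry at 24 hours. Transducing units per mL equal 0.1 times the cell number, divided by the millilitres of stock giving 10% positive cells. Then try a few doses on U2OS and choose one that images well.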